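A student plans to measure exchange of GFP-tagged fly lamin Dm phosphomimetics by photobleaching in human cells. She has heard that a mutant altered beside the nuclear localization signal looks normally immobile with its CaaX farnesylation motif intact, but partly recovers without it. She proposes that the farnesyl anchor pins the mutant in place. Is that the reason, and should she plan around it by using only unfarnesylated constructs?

Question 1. Does the anchor explain the mobility difference?

It might, but that has not been demonstrated. The intact mutant's normal mobility is reported from fly cells. The partial recovery without CaaX, which wild type lacks, occurs in human cells and probably reflects weaker assembly. The two forms could also differ because of the host, or because cytoplasmic protein has no lamina to join.

Question 2. What can she safely plan around?

In human cells, CaaX hides much of this mutant's localization defect. The intact mutant is mainly nuclear, whereas the disabled form is predominantly cytoplasmic. Wild type reaches the nucleus in either form.

Question 3. Which experiment should she run?

She needs both backgrounds, since unfarnesylated constructs alone cannot show what the motif changes. She should express wild type and every mutant, with and without working CaaX, in one line and score cytoplasmic and rim signal. She should then bleach rim, nucleoplasm and cytoplasm separately, comparing each mutant with its matching wild type in the same compartment at similar expression.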